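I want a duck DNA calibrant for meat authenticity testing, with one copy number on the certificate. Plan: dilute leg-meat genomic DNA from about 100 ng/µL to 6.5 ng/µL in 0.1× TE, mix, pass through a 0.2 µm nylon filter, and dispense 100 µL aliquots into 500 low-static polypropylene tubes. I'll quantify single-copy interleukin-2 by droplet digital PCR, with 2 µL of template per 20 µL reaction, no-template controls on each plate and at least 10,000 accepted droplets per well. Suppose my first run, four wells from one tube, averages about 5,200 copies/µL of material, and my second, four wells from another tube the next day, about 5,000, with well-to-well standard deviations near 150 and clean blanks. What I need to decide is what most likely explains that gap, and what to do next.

A haploid duck genome weighs roughly 1.2–1.3 pg, so 6.5 ng/µL should supply about 5,000–5,400 copies/µL of a single-copy gene. The first place to lose these copies is the nylon filter, which can bind DNA. However, both readings are near the expected value, and a loss there would lower the whole batch, provided the filtrate is pooled and mixed before filling.

Dispensing could then distribute the DNA unevenly. Each tube receives about 500,000 copies, making random sampling variation only about 0.14%, against a gap of 4%. A mixed solution this dilute is not viscous and does not settle, and errors in fill volume do not change concentration. Tube walls would have to take about 26 ng more from one 650 ng aliquot than from another, which is unlikely for identical polypropylene tubes. Uneven filling is therefore a poor explanation.

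The final transfer puts about 10,000 copies into each reaction, or roughly 0.44 per droplet, well clear of saturation. Counting 10,000 droplets contributes about 1.7% variation, and pipetting 2 µL plausibly adds another 2%, together accounting for the observed 3% scatter. Each four-well mean has a standard error of 75 copies/µL, and their difference has one of about 106. The gap is thus only 1.9 standard errors (p about 0.11), even before allowing for small daily shifts in pipetting and droplet volume.

Ordinary measurement variation, within and between runs, most likely explains the gap, and nothing here justifies remaking the batch. Since tube and day changed together, the next step is the normal homogeneity study: about 10–15 tubes spanning the fill order, measured in triplicate within one run, with the same tubes repeated on other days. A single value, provisionally about 5,100 copies/µL, can then be certified with an uncertainty covering between-tube variation, run variation, droplet volume and stability.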